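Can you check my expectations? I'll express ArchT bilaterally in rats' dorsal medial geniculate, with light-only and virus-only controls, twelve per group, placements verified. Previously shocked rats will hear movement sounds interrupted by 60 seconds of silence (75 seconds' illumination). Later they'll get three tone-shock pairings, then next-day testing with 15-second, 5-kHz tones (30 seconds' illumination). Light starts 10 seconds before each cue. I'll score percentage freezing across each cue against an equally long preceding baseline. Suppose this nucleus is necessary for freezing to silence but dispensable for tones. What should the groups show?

Cue-evoked freezing is conventionally measured with brief tones against a quiet baseline, and relies on low initial freezing and a sharply timed cue. Silence can meet both conditions, since movement sounds generally keep freezing low and their cessation is abrupt. Optogenetic inhibition likewise works most simply over short periods, so the longer silence trial deserves examination.

Duration could imitate cue specificity if inhibition took tens of seconds to work, or if prolonged light itself disrupted freezing. However, ArchT hyperpolarizes cell bodies within milliseconds, and both cues begin after the same 10-second lead. Fading inhibition would weaken the silence deficit, while rebound at light offset falls outside both scoring windows. Heating accumulates, but light-only rats receive the same exposure. The unequal windows could affect absolute percentages, yet each test has its own matched controls. Duration is therefore unlikely to create the pattern, and scoring the first 15 seconds of silence offers a simple check.

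Under the stated supposition, light-only and virus-only rats should freeze substantially more during silence than during baseline, whereas illuminated ArchT rats should show little or no increase. In the tone test, all three groups should show clear, similar increases over baseline, indicating that the inhibited rats can still hear tones and express freezing.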